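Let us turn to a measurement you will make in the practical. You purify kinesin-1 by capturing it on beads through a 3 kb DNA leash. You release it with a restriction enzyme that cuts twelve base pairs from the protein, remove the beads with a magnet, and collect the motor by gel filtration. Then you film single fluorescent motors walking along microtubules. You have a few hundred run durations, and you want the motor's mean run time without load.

Would that long DNA affect your answer? It could if the motor were still towing it. A slowly diffusing cargo keeps a detached motor nearby, where it probably rebinds unseen, and runs can look up to about half again as long with almost no drag. But you cut the leash off. The remaining twelve base pairs barely alter the motor's diffusion. So fit your exponential above a fixed minimum duration, make the usual bleaching check, and report the time constant with its confidence interval. You have no cargo effect to correct.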